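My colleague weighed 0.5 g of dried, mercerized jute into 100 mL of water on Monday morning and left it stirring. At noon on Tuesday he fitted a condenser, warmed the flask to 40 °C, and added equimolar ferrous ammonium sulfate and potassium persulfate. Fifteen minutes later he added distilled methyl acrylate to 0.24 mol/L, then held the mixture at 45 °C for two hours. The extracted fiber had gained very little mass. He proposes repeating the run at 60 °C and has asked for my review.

I agree with his proposal. Dried, mercerized fiber can graft very poorly when it goes straight into the reaction, probably because its pores are still closed. His jute, however, had been stirring in water for more than a day, so that omission does not explain this run. Temperature is the evident fault, since this system can give almost no grafting at 45 °C.

He should keep the same schedule and amounts, work in the hood, and hold the liquid at 60 °C for the full two hours after adding monomer. With the condenser fitted, there is no reason to add nitrogen, and the iron can stay equimolar.

Afterward he should wash with water, Soxhlet-extract with acetone for 72 hours, dry, and confirm that another extraction leaves the mass unchanged. Percent grafting is 100 × (extracted dry mass − starting dry mass) / starting dry mass. Growth of the 1735 cm⁻¹ band over that of mercerized jute would support the result. If the gain remains small, the persulfate dose is the next thing to examine.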